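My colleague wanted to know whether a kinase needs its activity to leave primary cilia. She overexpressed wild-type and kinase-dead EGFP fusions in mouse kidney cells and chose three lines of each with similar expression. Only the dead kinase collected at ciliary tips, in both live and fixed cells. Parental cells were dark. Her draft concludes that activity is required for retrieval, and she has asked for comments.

The draft establishes a pattern for one EGFP fusion only. EGFP self-associates weakly and might hold a protein wherever it becomes crowded. The active kinase may never get that crowded, perhaps because it limits its own delivery. The same tag can therefore mislead in the mutant alone. All six lines share that tag, live or fixed, and parental cells measure only background.

She should rebuild both versions with an unrelated monomeric tag such as mScarlet, preserving promoter, linker and fusion position. After confirming that the new wild type is active, she should image all four at similar expression and calculate (tip − background)/(shaft − background) from mean intensities. A value near one means no enrichment.

If the mutant exceeds wild type under both tags by more than the lines vary, trafficking deserves investigation. If the difference vanishes, she should report a likely tag artifact and drop the retrieval claim. Red tags can also mislocalize, so a small epitope tag, ideally at native expression, should settle any disagreement.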